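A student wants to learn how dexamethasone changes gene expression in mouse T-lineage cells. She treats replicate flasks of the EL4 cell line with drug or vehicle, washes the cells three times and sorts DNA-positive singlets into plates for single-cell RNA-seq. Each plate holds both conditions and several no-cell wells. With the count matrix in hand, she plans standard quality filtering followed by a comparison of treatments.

Question 1. When can a well sorted for one nucleus also contain red-cell RNA?

This happens with blood or blood-containing tissue. Red cells and reticulocytes that escape lysis have no nucleus and can travel undetected with the sorted cell. A large minority of passing wells may then contain globin, which calls for scoring it in each well and including its level as a covariate.

Question 2. Could that process operate in her experiment?

It could not, because EL4 is an established line grown in flasks. Her suspension contains no red cells or reticulocytes to be co-sorted. She therefore has no reason to build globin tiers or add a Ter119 exclusion gate.

Question 3. How should she analyse the data?

She should proceed as planned. She filters on depth, detected genes and mitochondrial fraction, inspects the no-cell wells for background and checks for plate effects. She then compares drug with vehicle using flasks as the replicates, for example by summing counts per flask and fitting a negative binomial model with library-size normalisation.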